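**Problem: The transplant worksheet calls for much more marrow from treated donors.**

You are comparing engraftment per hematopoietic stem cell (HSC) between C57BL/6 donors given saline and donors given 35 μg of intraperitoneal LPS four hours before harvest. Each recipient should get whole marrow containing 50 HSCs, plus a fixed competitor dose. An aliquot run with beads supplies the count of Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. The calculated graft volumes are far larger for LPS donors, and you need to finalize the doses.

**Explanation:** The worksheet probably underestimates the treated donors' HSCs. At four hours, LPS has strongly lowered CD201 without appreciably shrinking the conventionally defined pool. If the share expressing CD201 halves, you will inject twice as many HSCs as in the control arm, which could conceal an engraftment defect.

**Action:** Base the dose on live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in both arms, whatever their CD201 level.

HSCs per μL = (HSC events ÷ bead events) × beads added ÷ μL of donor suspension stained.

Graft volume in μL = 50 ÷ HSCs per μL.

Record CD201 as a separate property of each graft, giving its intensity, positive percentage and subset counts against a fluorescence-minus-one control.

**Before injecting:** Look for similar totals per bone, with a shift toward CD201⁻ cells after LPS. The gate's stability has little published support beyond a narrow set of conditions matching yours, so inspect Sca-1 and c-Kit too. If intensities and totals both differ, recount with and without Sca-1 to assess progenitor spillover. These doses match phenotypic HSCs, and the transplant will test their function.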